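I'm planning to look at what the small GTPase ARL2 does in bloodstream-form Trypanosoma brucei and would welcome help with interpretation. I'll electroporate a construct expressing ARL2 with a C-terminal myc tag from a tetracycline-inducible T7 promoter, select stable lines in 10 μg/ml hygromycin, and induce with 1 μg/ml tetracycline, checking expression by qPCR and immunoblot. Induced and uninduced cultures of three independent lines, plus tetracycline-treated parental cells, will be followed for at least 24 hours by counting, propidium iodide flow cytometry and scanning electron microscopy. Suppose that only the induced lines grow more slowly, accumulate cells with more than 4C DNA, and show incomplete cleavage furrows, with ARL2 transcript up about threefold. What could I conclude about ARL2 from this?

I read cells with more than 4C DNA and incomplete furrows as cells that keep replicating their DNA while failing to finish cytokinesis. Could tetracycline or an insertion site explain that? The unaffected parental cells, uninduced cultures and three independent lines make both unlikely. So I can attribute the defect to inducing this construct.

The harder question is whether the construct simply supplies more normal ARL2. Tagging the C-terminus is sensible for an Arf-family protein because it spares the functionally important N-terminal helix, and myc is small. But ARL2 is a compact protein that works through close contacts with partners, notably the tubulin-folding cofactors. An acidic extension could leave it able to bind a partner while impairing the productive cycle, so that it competes with native ARL2.

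How much interference would that take? If protein follows transcript, a threefold total means roughly two tagged molecules for each native one, enough for a partly defective form to occupy much of a scarce partner. It is also a fairly modest excess for a normal, regulated GTPase to cause such a severe defect, although dosage sensitivity is possible. Too much and too little ARL2 activity could both disturb the microtubules needed for furrow ingression, so the phenotype cannot separate them. Neither can qPCR or an immunoblot, which report only abundance.

I would conclude that expressing ARL2-myc disrupts cytokinesis, which suggests involvement of an ARL2-related pathway. I could not conclude that excess normal ARL2 blocks division, or that ARL2 is required for it, because a dominant-negative effect of the tagged protein is a serious alternative. I would induce untagged ARL2 from the same vector at matched or higher levels, ideally checked with an ARL2 antibody. The same defect would support a dosage effect, whereas normal division would implicate the tag. RNAi would then test the requirement for ARL2 and show whether the tagged protein mimics its loss.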